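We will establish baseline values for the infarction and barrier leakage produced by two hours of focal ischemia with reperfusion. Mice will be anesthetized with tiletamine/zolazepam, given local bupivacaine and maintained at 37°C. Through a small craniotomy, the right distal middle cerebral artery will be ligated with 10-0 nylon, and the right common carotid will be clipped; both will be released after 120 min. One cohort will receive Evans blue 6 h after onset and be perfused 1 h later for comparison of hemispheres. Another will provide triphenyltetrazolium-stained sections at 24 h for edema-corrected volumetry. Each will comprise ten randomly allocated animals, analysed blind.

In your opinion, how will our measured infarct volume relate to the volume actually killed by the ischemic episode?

Timing is the first thing I would consider. Tetrazolium reports dehydrogenase activity, so very early staining can misclassify injured tissue, and after several days infiltrating cells can colour dead areas. At 24 hours after a two-hour occlusion, the cortical infarct should be well demarcated and largely developed. Delayed death at the border and scattered neuronal loss will be missed, but these should be modest beside the main lesion.

Swelling could inflate the lesion appreciably, but your edema correction removes most of that error. Craniotomy and ligation can also kill some cortex independently of ischemia. With careful surgery this should be a small superficial patch, which would matter only if the infarct itself were unusually small.

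Tiletamine blocks NMDA receptors and could lessen the injury. That would change how much tissue dies under your conditions, however, without making the measurement of it inaccurate.

I would expect your corrected volume to be a good estimate of the tissue infarcted by 24 hours, and close to, perhaps slightly below, the volume eventually killed. The Evans blue is given to a separate cohort and cannot interfere. Report the result as the 24-hour infarct volume under this anesthetic regimen, and it will be a sound baseline.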